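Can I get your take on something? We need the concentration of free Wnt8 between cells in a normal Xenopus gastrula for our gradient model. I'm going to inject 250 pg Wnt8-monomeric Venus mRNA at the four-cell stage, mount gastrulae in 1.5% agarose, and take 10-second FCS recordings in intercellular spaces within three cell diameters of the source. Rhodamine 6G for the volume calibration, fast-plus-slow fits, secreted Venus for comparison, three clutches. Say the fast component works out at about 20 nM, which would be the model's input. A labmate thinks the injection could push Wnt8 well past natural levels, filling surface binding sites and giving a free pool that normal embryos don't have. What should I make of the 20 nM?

Let's count what we're adding. For a transcript of about 2 kb, 250 pg is roughly 200 million molecules. A natural developmental signal might have something like one to ten million transcripts per embryo. Those estimates are rough, but we could easily be tens of times above normal, with translation starting hours before zygotic wnt8 appears. For scale, a few picograms of untagged Wnt8 mRNA can induce a second axis.

Would that fill the binding sites? Frizzled receptors could well saturate, since 20 nM is around or above typical nanomolar affinities. Heparan sulfate is much more abundant and could provide roughly micromolar sites in a narrow gap, so it may have room to spare. Your labmate's mechanism is therefore possible but unproven.

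However, we don't need saturation for the number to mislead. With unsaturated sites, free Wnt8 rises roughly in proportion to secretion, and with saturated sites it rises faster. Either way, our dose helps set the answer. FCS also sees only the Venus-tagged protein, and neither rhodamine nor secreted Venus connects that to endogenous production.

So 20 nM describes tagged Wnt8 near an overexpressing source. It probably overstates the natural concentration substantially and shouldn't be the model's input. We can titrate the mRNA downward to see whether the free fraction and diffusion coefficients hold steady, which would make those usable. For an absolute concentration, we need an endogenous tag or a measured ratio of tagged to native extracellular protein. Until then, we should scan that parameter over a wide, lower range.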